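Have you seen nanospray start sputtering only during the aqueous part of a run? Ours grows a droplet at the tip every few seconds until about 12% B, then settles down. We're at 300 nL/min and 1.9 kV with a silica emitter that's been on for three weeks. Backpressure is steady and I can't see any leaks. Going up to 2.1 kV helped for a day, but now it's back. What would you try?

That pattern is typical of an ageing emitter, and I'd replace it first. Mostly aqueous solvent has a high surface tension and needs a stronger field to hold a stable cone, so a fouled or eroded tip misbehaves there and recovers as the organic rises. Three weeks of use and the brief improvement at 2.1 kV both fit.

Photograph the current position, fit the new emitter at the same distance from the inlet, and go back to 1.9 kV. Test at 300 nL/min in your starting conditions for ten to fifteen minutes, watching the camera and ion current. If the droplets disappear and the signal varies by less than roughly 10 to 15%, confirm with a standard digest, paying attention to the early peptides.

If a new tip still drips, check the high voltage contact next. A fouled liquid junction electrode can weaken the field at the tip, so clean or replace it and reseat the connection. On a coated emitter, worn coating does the same thing, and the swap should already have fixed it. Then try moving the tip slightly closer and adjusting in 100 V steps, settling 100 to 200 V above where the spray becomes stable. Avoid simply winding the voltage up, because discharge damages tips and adds noise.

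Should it persist, make fresh, degassed solvent A with 0.1% formic acid, particularly if you see bubbles in the emitter or the trouble began with a new bottle. Remake the column to emitter connection too, since a small gap there can trap gas without noticeably changing the backpressure.

If you have no spare today, turn off the voltage, rinse the outside of the tip with 50% isopropanol without touching it, then spray 80% B for about fifteen minutes. Starting the gradient at 5% B may also get you through, at the cost of some hydrophilic peptides. Hold back quantitative samples until it's fixed, as early peak areas will be unreliable.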